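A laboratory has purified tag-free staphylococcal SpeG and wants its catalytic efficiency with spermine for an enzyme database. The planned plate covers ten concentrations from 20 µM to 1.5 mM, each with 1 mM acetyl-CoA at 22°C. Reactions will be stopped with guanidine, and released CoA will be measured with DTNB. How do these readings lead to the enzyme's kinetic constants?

Each acetyl transfer releases one CoA, so calibrated, blank-corrected color divided by time gives the rate. Write v = E·kcat·Sⁿ/(Kⁿ + Sⁿ), with E as monomer concentration, S as spermine concentration, and K as its half-saturating value.

Spermine also binds between subunits and may prime them. If only a fraction f(S) is primed and the remainder is slow, the measured rate is approximately f(S)·v. A small f that rises with S depresses rates and makes a hyperbola look sigmoidal. Starting with polyamine-free enzyme can understate kcat/K about a thousandfold.

Priming must therefore precede timing. Store enzyme with 4 mM spermine and make a 40 nM working stock in 0.4 mM spermine. Dilute twentyfold into twice each test concentration, counting 10 µM final carryover. Pre-incubate until further waiting leaves rates unchanged, then add an equal volume of 2 mM acetyl-CoA. Stop near 10% consumption, and compare fits with n free and n = 1.

This mechanism is unproven, and other conditions may explain some of the gain. Check unprimed enzyme under identical conditions and report the addition order.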